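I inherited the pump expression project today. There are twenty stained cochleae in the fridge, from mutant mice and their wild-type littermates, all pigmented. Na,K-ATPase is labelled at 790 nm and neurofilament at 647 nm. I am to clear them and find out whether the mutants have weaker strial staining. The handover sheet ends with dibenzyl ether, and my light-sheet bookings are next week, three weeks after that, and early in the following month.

Strial background does not stay constant in dibenzyl ether, however well the dyes keep. From about a week or two onward it climbs in both my channels, with 790 nm affected in almost every cochlea, and it can become stronger than the antibody signal. If I cleared everything tomorrow, a late mutant could look normal. The pigment fades too, so I might even think those samples were my best.

Could I shuffle the genotypes across bookings? That would balance the contamination but leave it in the measurements. Nearby tissue won't supply a correction either, because the glow is local.

Ethyl cinnamate would buy several weeks, but my schedule stretches that, and it leaves more pigment over my target. I'll make three batches instead, start dehydrating each three days before its booking, and finish imaging inside a week. The tubes will stand in a rack, since rocking can break the organ of Corti.

The remainder will wait in PBS with azide, dark at 4 °C. That hold hasn't been validated, and the one-week limit is only a qualitative guide, so each batch gets a control without primary antibody. I'll plot their strial intensities against storage time, channel by channel.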